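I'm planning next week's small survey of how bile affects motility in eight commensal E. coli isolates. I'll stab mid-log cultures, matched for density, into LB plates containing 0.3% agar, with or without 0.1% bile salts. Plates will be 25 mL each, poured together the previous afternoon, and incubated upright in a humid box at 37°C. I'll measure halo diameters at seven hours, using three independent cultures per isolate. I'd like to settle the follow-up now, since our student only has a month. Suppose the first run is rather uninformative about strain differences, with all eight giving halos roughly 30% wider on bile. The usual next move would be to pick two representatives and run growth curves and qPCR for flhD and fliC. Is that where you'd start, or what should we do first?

A halo in soft agar reflects growth, swimming, chemotaxis and the physical properties of the gel. If eight different isolates all gain about 30%, I need something they share. That could be a conserved bile response, but it could equally be the plate.

Uneven drying or inocula seem unlikely, since volume, pouring time, humidity and density are matched. Faster growth is possible, but bile salts are not a useful nutrient for E. coli in LB and tend to impose stress, so growth curves are not my best first bet. Increased flagellar expression is possible too, although commensal isolates often differ considerably in flhDC regulation, making an identical proportional gain somewhat surprising.

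Bile salts are also detergents. They could alter the gel or lower surface tension enough to let cells spread over the agar or along the plastic beneath it. That would affect all strains similarly without any change in transcription. Alternatively, bile could change swimming speed or tumbling, which qPCR would also miss. Expression data from two strains therefore risk consuming much of the month without locating the effect.

Would a different detergent settle it? Not cleanly, because it would have its own physical and membrane effects. A nonmotile control would reveal passive spreading, but not easier passage for swimmers. Taking away the agar is more direct. If bile-grown cells swim faster, tumble differently or are more often motile in liquid, there is a cellular response to pursue. If they look unchanged, attention shifts to the plate or to gradient sensing within it.

I am fairly confident about the order, though the physical explanation remains only a risk. I would start with a few days of video tracking of two isolates grown in liquid LB with and without 0.1% bile salts, including cells given bile just before imaging to distinguish immediate effects from adaptation. Move to qPCR only if growth in bile changes swimming beyond that immediate effect.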